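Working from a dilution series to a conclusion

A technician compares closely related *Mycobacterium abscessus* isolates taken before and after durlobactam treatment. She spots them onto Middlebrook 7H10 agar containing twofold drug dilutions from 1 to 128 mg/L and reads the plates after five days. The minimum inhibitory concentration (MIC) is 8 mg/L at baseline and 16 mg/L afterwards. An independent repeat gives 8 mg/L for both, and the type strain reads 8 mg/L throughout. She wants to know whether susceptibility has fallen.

Divide the later MIC by the baseline MIC within each run, which gives ratios of two and one. Their meaning follows from how the readings arise.

Each isolate has some concentration above which it cannot grow visibly under the test conditions. The series rounds that concentration up to the next doubling. Small differences in inoculum or reading can push a borderline value into the neighbouring well, so identical cultures can differ twofold. The number of steps moved is log₂(later MIC ÷ baseline MIC), and a convincing change requires at least two steps, reproduced independently. She has one step and zero steps.

This reasoning assumes that resistance would show under the conditions used. That assumption can fail for durlobactam in broth, where PonA1 loss barely moves the MIC despite raising it more than sixteenfold on solid medium. Her measurements were made on agar, where such resistance is visible, and her reference behaved as expected.

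She can therefore accept the ordinary reading and report no detected reduction in durlobactam susceptibility, without changing assays.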